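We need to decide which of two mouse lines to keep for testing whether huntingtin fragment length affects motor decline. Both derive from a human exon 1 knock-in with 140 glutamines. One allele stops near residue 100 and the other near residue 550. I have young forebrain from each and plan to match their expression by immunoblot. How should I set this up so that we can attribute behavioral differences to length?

First establish whether their proteins differ at all. Both alleles may yield the same exon 1-sized band, close to 50 kDa on Tris-glycine gradients, although Tris-acetate can put it near 100 kDa. Identify it beside a repeat-matched exon 1 transgenic sample.

Blot onto nitrocellulose, as the fragment can vanish with PVDF, and probe with mEM48 to see soluble protein plus aggregates. At knock-in levels, 1C2 can falsely suggest no expression despite the expansion. Reports are inconsistent, so test your setup with positive and wild-type brain. If only the shared band appears, you cannot assume a length difference.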